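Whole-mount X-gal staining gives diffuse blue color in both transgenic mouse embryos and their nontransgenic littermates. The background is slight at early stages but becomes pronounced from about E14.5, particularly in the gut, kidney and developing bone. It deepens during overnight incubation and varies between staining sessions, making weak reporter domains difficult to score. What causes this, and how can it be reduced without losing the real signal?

This is endogenous lysosomal beta-galactosidase, which becomes abundant in those tissues as they mature. It prefers acidic conditions, whereas bacterial LacZ remains active at slightly alkaline pH, so pH drift probably explains much of the variation between sessions.

1. Raise the wash and staining buffers to pH 8.0 to 8.5, checking the complete solution each time. Keep the usual 1 mg/ml X-gal, 2 mM magnesium chloride and 5 mM each of potassium ferricyanide and ferrocyanide.
2. Stain at room temperature or 30°C, in the dark and in plenty of solution. Avoid CO2 incubators, which acidify it, and stop before the negative littermates turn blue.
3. Standardize fixation, for example 0.2% glutaraldehyde with 1 to 2% formaldehyde for 30 to 60 minutes on ice. Overfixation destroys LacZ activity and forces longer staining.
4. From E14.5, bisect embryos or dissect out organs, since skin limits penetration. Include 0.02% NP-40 and 0.01% deoxycholate in the stain and in three 20-minute washes beforehand.

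Start by comparing pH 7.5, 8.0 and 8.5 on positive and negative littermates, and choose the highest that preserves your weakest domain. If background persists, stain cryosections or detect lacZ RNA by in situ hybridization. An antibody specific for bacterial beta-galactosidase also bypasses the endogenous activity, but leave out glutaraldehyde for that.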